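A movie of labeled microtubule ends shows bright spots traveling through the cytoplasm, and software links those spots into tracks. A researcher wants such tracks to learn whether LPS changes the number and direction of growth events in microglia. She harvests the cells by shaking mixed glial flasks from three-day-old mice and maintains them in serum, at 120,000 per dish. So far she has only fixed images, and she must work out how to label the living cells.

Start from the spot. It appears because an eGFP-tagged plus-tip-binding peptide gathers at a growing end. Binding sites are limited, so surplus reporter mostly adds background. The goal is therefore low, uniform expression.

Next comes time. The cells go onto collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1, and should be used within four days. If microglia always resisted AAV, and single-stranded genomes always needed five to seven days, she would be pushed toward mRNA or specially designed vectors. Those premises fail here. The commercially routine capsid AAV-DJ transduces these cultures readily, and its single-stranded genome expresses in a day or two. It follows that she can order a CBh-driven reporter in AAV-DJ, apply it the day after plating, and record two days afterward.

The volume follows from counting genomes. With N cells, a dose of M genomes per cell and a titer T, the volume is V = N × M / T. The working dose, which is empirical, is M = 5 × 10^4. Her dish thus needs 6 × 10^9 genomes, or 1.5 µL at 4 × 10^12 per mL.

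Equal genome counts do not guarantee equal potency. For each lot, she brackets the dose threefold each way, counts fluorescent cells, and adopts the smallest dose yielding discrete tracks in five-minute recordings.

Attributing a change to LPS also requires a quiet baseline. By qPCR, Nos2, Ptgs2 and Il1b should match between virus-only and untreated cells and rise with LPS. Transduced cells must remain responsive too: at 5 µg/mL LPS, growth should turn more outward within roughly an hour, and track counts should crest around four hours.

This reasoning depends on observations from a single laboratory, and findings elsewhere are inconsistent, so her own pilot decides. Flat markers also leave subtler effects, including interferon signaling, untested.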